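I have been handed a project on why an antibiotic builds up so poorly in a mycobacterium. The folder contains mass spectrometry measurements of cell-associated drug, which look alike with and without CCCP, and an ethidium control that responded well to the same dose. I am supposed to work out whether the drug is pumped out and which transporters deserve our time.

Drug accumulation can stay flat under CCCP that raises ethidium, even when a pump from a proton-driven family is involved. Nobody knows how often, so I cannot narrow my search to ATP-driven exporters. I will knock down candidates across families, then fix half of each culture, stopping pumps but preserving gross envelope defects. For each half, I need R = depleted accumulation / undepleted accumulation. R above one in live cells alone suggests efflux; in both, it suggests a permeability defect. Then I will check that a guide-resistant active copy reverses the rise and an equally expressed inactive copy does not.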